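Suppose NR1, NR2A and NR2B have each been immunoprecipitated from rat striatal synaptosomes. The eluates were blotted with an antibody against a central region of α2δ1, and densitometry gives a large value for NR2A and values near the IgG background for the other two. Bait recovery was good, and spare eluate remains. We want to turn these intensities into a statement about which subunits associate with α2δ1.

A band measures the amount of protein present multiplied by how well the antibody recognizes that particular pool. For one precipitate, write the unsaturated, background-subtracted signal as S = k × A × f. Here k is the antibody's sensitivity on that blot, A is the amount of α2δ1, and f is the recognizable fraction.

Comparing lanes cancels k but leaves f, which may differ between partners, possibly through glycosylation. A blank NR2B lane therefore means either little A or little f. The input cannot decide, since its band may come from other pools.

Separate epitopes provide separate chances to see the same protein. Thus, split each reduced eluate across replicate blots with input and IgG controls, and probe the α2 N terminus, δ1 and the central region. Reproducible signals above IgG with the first two establish association. A negative call requires all three to be blank.

Now calculate R = S(central) / S(N-terminal) for each bait. A cancels, so equal recognition predicts constant R. If R varies, reload to match N-terminal signals and exclude a detection limit. Evidence for unequal recognition is sparse, and this ratio tests it without proving that sugars cause it.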